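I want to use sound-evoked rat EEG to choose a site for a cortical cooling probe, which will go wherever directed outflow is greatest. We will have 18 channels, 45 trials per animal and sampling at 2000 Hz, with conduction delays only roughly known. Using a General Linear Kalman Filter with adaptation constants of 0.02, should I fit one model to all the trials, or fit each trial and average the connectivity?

Your options differ in how quickly the estimate responds to new data. Any tracking method pays for speed with variance, and when it has a great many quantities to track, some will look large by accident.

The all-trials model is the quicker one, and 2000 Hz means many lags for every pair of your 18 channels. Accidental connections could lift a follower level with the source, or above it. You might then cool the wrong patch of cortex and conclude that the network needs no driver.

Take the second route. At your settings a joint model can overfit and miss the driver, with nothing in its goodness of fit to warn you, whereas averaging separate estimates suppresses those errors. The peaks will come later, which matters little in choosing a site. Multiply the longest plausible delay by the sampling rate to get the order, so 12 lags for 6 ms, and err slightly high. Compute squared partial directed coherence for each trial, average it, and place the probe at a site that stays on top with constants from 0.02 to 0.05.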